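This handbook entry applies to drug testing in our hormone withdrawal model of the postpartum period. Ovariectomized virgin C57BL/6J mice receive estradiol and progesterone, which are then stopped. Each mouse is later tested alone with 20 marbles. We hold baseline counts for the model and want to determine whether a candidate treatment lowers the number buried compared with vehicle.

1. Check whether the mice are nursing. Lactating dams tested with pups bury almost nothing, which hides decreases unless the litter is removed. These virgins have no litters, so the standard procedure applies.
2. Size the groups from our existing counts, because those come from the same model.
3. Acclimate mice for 30 minutes on 5 cm of sawdust, then allow 20 minutes with marbles, to keep sessions comparable.
4. Count marbles at least two-thirds covered and compare with vehicle as usual. Check activity, because sedation also lowers counts.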